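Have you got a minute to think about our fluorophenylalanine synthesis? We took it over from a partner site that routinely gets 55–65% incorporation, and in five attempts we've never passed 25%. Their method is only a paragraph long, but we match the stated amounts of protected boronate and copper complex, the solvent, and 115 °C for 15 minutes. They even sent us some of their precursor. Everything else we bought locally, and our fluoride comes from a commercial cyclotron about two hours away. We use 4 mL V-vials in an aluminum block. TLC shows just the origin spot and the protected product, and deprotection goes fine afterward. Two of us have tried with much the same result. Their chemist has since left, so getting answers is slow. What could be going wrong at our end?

My best bet is too much base from your fluoride elution, a detail short methods often omit. A standard potassium carbonate/Kryptofix eluent deactivates the copper, and a carbonate-conditioned QMA adds more base. Condition the cartridge with 10 mL of 0.5 M potassium triflate followed by water, then elute with 5 mg of potassium triflate and 50 µg of potassium carbonate in 550 µL of water, and dry azeotropically.

Next is lack of oxygen. Drying leaves the vial full of nitrogen, whereas their chemist may have uncapped it routinely. Push 10 to 20 mL of air through before heating.

Third is your local solvent or copper, since water and dimethylamine in aged DMA or DMF both hurt. Open fresh anhydrous solvent and dissolve the complex just before use. Also check the temperature inside a dummy vial, as thick V-vials heat slowly in loose wells.

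Order of addition may differ too. With [18F]TBAF in DMA/butanol, stirring fluoride and copper for 5 minutes at room temperature before adding the boronate can raise conversion, possibly by letting a copper fluoride complex form. It may not carry over to your conditions.

You can separate these with one delivery. Dry half your usual way and half with low base, redissolve, and run each with and without air, keeping the fraction of eluate per reaction realistic. Add a fifth, low-base, aerated vial with fresh reagents, and a matching sixth with the pre-stir. Count the emptied vials too, because TLC misses fluoride on the glass, which could also flatter their figure.

If nothing helps, ask for their copper complex and a raw run record, and try another supplier's fluoride. The two-hour journey itself is unlikely to matter.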